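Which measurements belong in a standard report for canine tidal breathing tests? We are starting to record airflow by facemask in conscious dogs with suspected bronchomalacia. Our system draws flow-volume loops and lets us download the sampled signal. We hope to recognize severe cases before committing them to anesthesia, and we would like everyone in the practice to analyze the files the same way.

Build the report around flow-time and volume-time plots. A badly affected dog may release nearly all its breath at once and spend the rest of expiration on a slow tail. Because that tail carries so little air, the loop can lack the scooping people expect.

Check the zero baseline and select five to ten regular breaths, letting each expiration run until sustained inspiration begins. Report the medians of two indices.

The low-flow fraction is the time from the post-peak crossing below 25% of peak flow to the end of expiration, divided by expiratory time, Te. Flag values above 0.14.

The area percentage is 100 × ∫V(t)dt / (tidal volume × Te), where V(t) is the volume not yet exhaled. Flag 31% or less.

Review the traces if the indices disagree, and make sure a leak or resting pause is not responsible. Keep the loop as a secondary display, since bronchitis can scoop it.

These thresholds are tentative, with unknown accuracy for mild disease, large breeds and other coughs. Audit them against blinded bronchoscopy, and never report collapse as excluded.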